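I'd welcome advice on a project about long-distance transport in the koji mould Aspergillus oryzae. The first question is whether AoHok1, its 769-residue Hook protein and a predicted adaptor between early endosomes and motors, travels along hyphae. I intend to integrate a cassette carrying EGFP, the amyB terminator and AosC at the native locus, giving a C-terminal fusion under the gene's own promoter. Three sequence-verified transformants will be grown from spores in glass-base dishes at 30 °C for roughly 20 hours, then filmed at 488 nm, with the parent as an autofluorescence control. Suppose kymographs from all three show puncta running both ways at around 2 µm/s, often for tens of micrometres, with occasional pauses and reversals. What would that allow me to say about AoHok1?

Those kymographs would indicate that AoHok1 travels long distances in both directions along hyphae. Sustained runs at around 2 µm/s cannot be diffusion, and they are typical of cargo carried by microtubule motors.

Could the tag mislead you? Hook proteins attach to cargo through their C-terminal region, so EGFP there could conceivably interfere. However, failed cargo binding should give largely diffuse fluorescence, while failed dynein recruitment should leave puncta piled up near the tips. Neither resembles your result, and a damaged protein is very unlikely to acquire fast, sustained transport that the native one lacks. Using the native promoter also makes an overexpression artefact unlikely, and the parent and three transformants cover autofluorescence and clonal oddities.

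You can therefore report that AoHok1, tagged at its own locus, forms puncta that move bidirectionally at about 2 µm/s over tens of micrometres, with pauses and reversals, as expected of an early endosome adaptor. Two-colour imaging with AoRab5 is the natural next step to identify those puncta.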